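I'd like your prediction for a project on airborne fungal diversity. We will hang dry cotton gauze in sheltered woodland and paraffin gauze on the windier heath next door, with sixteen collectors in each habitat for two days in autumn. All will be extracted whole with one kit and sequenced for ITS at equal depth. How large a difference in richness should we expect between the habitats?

Only one of your groups has a coating on its collectors, and that coating will enter the extraction. Anything added to retain particles can also alter how well their DNA is purified and copied. Using one kit throughout doesn't even this out, because a kit may suit one material much better than another.

Your heath samples carry the paraffin, so any loss it causes will look like lower diversity on the heath. Equal sequencing depth cannot restore taxa lost beforehand. I suspect that you would exaggerate any woodland advantage, but I can't give you a size.

My reason comes from airborne vertebrate DNA, where the stickier surface is no more productive. Dry cotton extracted with DNeasy Blood & Tissue gives about twice the taxa of paraffin gauze, whereas the two are close with Zymo Quick-DNA. The evidence is slight, and paraffin interference is only a proposed cause. Adhesive plate seals offer no way out, as they produce persistent non-specific bands.

Use one collector and kit in both habitats, and select them together. Tough fungal spores may need the bead beating that vertebrate samples do better without, so don't simply borrow that kit ranking. Hang 7.5 cm squares of both gauzes on matching rings in each habitat, and assign them randomly to DNeasy or a bead-beating kit. Compare fungal taxa per collector and accumulation curves, then use the best pairing everywhere.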